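When does a phenotype belong to the gene that was chosen? Overproducing an enzyme in a fly's clock cells can shift activity between day and night, but so can unrelated proteins, possibly by straining protein upkeep. The parental strains make no extra protein, so they cannot separate the particular product from the work of making one.

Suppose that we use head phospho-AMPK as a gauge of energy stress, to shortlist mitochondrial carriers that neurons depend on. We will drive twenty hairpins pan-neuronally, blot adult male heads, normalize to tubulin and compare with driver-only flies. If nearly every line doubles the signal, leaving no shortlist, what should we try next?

Here too, every test animal makes something that the reference animal does not, and any general consequence of making it will score as a hit. The hairpin corresponds to the extra protein, and driver-only flies to the parents, so the screen will overcount important carriers.

Driving a neuronal hairpin can raise head phospho-AMPK two- to threefold even when it has no fly target, possibly by activating the RNAi machinery. Second hairpins and undriven lines cannot exclude this. Repeat the screen with the same driver crossed to a GFP hairpin and to two or three hairpins against genes unconnected with AMPK. Divide each candidate's signal by the GFP hairpin's, and shortlist those clearly above the spread of these controls.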